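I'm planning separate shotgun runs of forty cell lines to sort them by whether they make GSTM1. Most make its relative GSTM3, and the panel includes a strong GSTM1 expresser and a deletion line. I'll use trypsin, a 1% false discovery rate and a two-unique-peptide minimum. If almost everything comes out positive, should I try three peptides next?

Best answer: Either minimum lets a few fragments vouch for a whole molecule that has close relatives. Whenever stray fragments can be recorded without the whole, a small fixed quota risks counting background.

Lines lacking GSTM1 can produce several unique hits despite your filter. Carryover and misassignment are candidate explanations, neither proven. With three, you could still be overcalling.

Ask instead whether the signal is both widespread and strong. Pool the GSTM1-exclusive peptides from all runs to define the observable residues. Plot the percentage each line covers against its mean count for non-overlapping exclusive peptides, using your expresser and deletion line as landmarks. If there are two clusters, cut between them: patchy and faint is probably absent, nearly complete and strong is present, and anything else is unresolved. Verify a few with a specific antibody. This applies to separate runs only. In mixed tandem mass tag batches, negatives can have almost full coverage, so compare intensities against the deletion line in the same batch.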